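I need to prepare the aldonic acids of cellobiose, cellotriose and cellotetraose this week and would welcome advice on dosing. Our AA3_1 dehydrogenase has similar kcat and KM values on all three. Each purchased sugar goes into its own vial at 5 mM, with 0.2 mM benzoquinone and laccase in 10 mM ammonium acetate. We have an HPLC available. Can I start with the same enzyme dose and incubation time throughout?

Yes, a common dose and schedule is a sensible start. Individual constants can mislead when several chain lengths share a reaction, where the longer ones may be consumed ahead of prediction. Your vials each hold one sugar, so there is no competition between lengths, and your single-substrate measurements are the appropriate guide.

Dose by the amount of sugar. Each millilitre contains 5 micromoles, so a starting load of 1 mU per micromole means 5 mU of dehydrogenase per millilitre. Add 15 mU of laccase per millilitre for a threefold excess of activity. Keep the temperature, volume and shaking alike, and leave enough air above the liquid, because laccase needs oxygen to regenerate the benzoquinone.

Incubate the vials side by side and check them by HPLC after about 24 hours, as you would for any preparation. If starting sugar remains, allow more time or add more of both enzymes. Work up each product once its sugar peak has gone and the expected acid has replaced it.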